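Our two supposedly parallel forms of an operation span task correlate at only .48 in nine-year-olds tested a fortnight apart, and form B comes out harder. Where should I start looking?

Start with the arithmetic items. Sums that look equivalent to adults can differ considerably at nine, so compare accuracy, solution times and timeouts across forms. If B has more carrying, larger operands or less familiar tables, it may be measuring arithmetic more than A does. Pair problems by solution time and accuracy, then split each pair between forms. If children recall the totals, match the number of steps too, since answers to multi-step sums tend to be harder to remember. If the sums match, compare the memory items for length, familiarity and similarity of sound.

Next, split the results by order and class. If everyone took B second, form is confounded with occasion, though practice should usually make it easier. Counterbalance next time, keeping the room, tester and instructions constant.

Treat the .48 as a partly separate issue, because a uniformly harder form would not lower the correlation. Children's span scores are often only moderately reliable, and with 50 children the 95% interval would be roughly .23 to .67. Inspect the scatterplot for floor effects and outliers, rescore by proportion of items recalled in position, and calculate each form's internal consistency. If that is also around .5 or .6, add trials, aiming for four or five each at lengths two to four. If it is around .8, suspect form or occasion differences.

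A group taking A twice, a fortnight apart, would separate those last two. If the forms still disagree, use one problem set with fresh memory items each time.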